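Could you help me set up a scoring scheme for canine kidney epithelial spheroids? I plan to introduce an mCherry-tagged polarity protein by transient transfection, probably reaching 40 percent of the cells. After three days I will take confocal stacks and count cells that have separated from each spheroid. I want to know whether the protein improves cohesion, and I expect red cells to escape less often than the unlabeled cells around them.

Add separate mCherry-only spheroids to each transfection, matched for size and percentage of red cells. Red cells could escape less often than their neighbors either because they hold on better or because the neighbors have started leaving.

The latter happens with transient GFP-FAK in the human carcinoma lines SCC38 and SCC42B. Transfection promotes shedding, mostly of unlabeled cells, so a comparison within the spheroid wrongly suggests protection. Your protein and canine cells may behave differently, but it is a reason to check your baseline.

Record every cell as red or unlabeled, and as interior, edge or detached. Work out the detached fraction for all cells together and for each color class. Within each independent transfection, subtract the matching mCherry-only fraction, which works even if the controls shed nothing.

If unlabeled cells detach equally in both cultures, your comparison within spheroids is reasonable for this readout. Conclude that the protein improves spheroid cohesion only when overall detachment falls below that of the mCherry-only cultures.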